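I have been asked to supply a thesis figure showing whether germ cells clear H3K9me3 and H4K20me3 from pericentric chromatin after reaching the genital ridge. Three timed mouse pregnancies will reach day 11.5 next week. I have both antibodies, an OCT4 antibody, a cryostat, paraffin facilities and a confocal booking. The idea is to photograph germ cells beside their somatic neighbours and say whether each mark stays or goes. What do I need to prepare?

The slide treatment matters most. With routine fixation, I would see faint or empty germ cells among normal somatic cells and be tempted to write "erased". Yet both marks are still there at this age, at lower levels. Good somatic staining cannot vouch for a negative germ cell.

I will keep some ridges fresh for spreads and fix the rest for three hours in ice-cold 4% paraformaldehyde. H3K9me3 gets cryosections, since paraffin is said to be unreliable for it. H4K20me3 can go into paraffin with heat retrieval in citrate, though retrieval alone won't prevent the false loss.

Once the embedding medium is off, I will post-fix one slide for 30 minutes at 37 °C. I need to keep both the time and the warmth, because that combination works, even if it isn't an established optimum. The neighbouring section gets 10 minutes at room temperature. I will co-stain both for OCT4, add DAPI and use identical confocal settings. If pericentric signal turns up only on the first slide, the blank on the second is an artefact.

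Next come the spreads, which are more consistent and cover the fact that extra fixation doesn't recover every target. I will dissociate the fresh ridges and let the cells dry gradually on slides covered with fixative containing Triton X-100. After staining, I will compare mean intensity within DAPI-dense regions between germ and somatic nuclei. I expect weaker but real germ cell signal. Their DAPI foci are smaller and fainter even when marked, so I mustn't read that as loss.

If both preparations were negative with good somatic staining, loss would be more likely, though still unproved. If either shows the mark, my legend will say "present", adding "reduced" if the measurements support it.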